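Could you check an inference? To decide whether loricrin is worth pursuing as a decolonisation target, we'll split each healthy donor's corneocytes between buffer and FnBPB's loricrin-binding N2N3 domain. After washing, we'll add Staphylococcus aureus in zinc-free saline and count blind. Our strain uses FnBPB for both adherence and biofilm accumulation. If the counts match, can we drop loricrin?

Donor variation would be the usual objection, but your split samples take care of that. My concern is that you're competing an aggregation protein against a piece of itself. Whenever a blocker can stick to the thing it should exclude, attachment gained can cancel attachment lost. Your domain may hide loricrin yet tether bacteria through their own FnBPB, so you could discard a good target.

Equal counts wouldn't justify dropping it. This pretreatment can leave adherence at the untreated level while clumping the bacteria, possibly by such tethering, and leaving out zinc is no protection. Make ClfB N2N3, another loricrin binder, your main blocker. Run it beside buffer, FnBPB N2N3 and nonbinding ClfA N2N3, with all proteins at 6 µM. Score totals and the clumped fraction on at least ten cells per condition from each of three or more donors. If ClfB inhibits and ClfA doesn't, that supports shared ligands, and loricrin should stay on your list, although ClfB's other partners remain candidates too.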